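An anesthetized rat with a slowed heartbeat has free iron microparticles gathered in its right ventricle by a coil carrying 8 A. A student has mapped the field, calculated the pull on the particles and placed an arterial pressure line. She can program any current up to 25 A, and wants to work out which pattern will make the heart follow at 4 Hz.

Each paced pressure beat apparently begins with an impact. A particle pulled by force F across a gap d gains kinetic energy of at most F × d. Holding current or a brief pause leaves d near zero, so even a large force delivers almost no blow. Restoring d requires time without field, at the price of some washout.

The period is 250 ms, so apply 16 A for 40 ms and zero for 210 ms. This mechanism is inferred, so confirm that pressure beats follow the pulses.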